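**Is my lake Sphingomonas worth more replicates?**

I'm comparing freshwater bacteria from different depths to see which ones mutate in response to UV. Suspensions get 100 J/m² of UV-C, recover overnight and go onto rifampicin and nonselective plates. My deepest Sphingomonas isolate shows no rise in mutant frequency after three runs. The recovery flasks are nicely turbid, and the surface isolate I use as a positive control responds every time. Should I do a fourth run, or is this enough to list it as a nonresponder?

What stands out is that your only sign of survival comes after overnight recovery. A tiny surviving fraction can fill a flask, so turbidity says little about how many cells the lamp killed. Mutants have to survive to be counted, and a sensitive strain can look inert at 100 J/m² while responding severalfold, or even tens of times over background, at a small fraction of that dose.

A fourth identical run would repeat the same bias. Your control does not rule it out either, because it may simply tolerate more UV. Spend the plates on lower doses.

1. Start several independent cultures and harvest them in mid-exponential growth.
2. Give portions of each 0, 2, 5, 10, 20 or 100 J/m². Use one medium, density and depth throughout, as cells and broth both absorb UV.
3. Dilute and plate from those suspensions at once. Survival is the exposed count over the unexposed count. Irradiating cells on agar is not a reliable substitute.
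4. Let the remainder recover overnight in the dark, then determine resistant and total viable cells per millilitre. Their ratio is the mutant frequency.
5. For each dose, take the median frequency over the zero-dose median. Apply a rank-based test with a multiple-comparison correction such as Holm's.
6. Take strains with and without Pol V, an error-prone polymerase, through the same exposures. A modest response is possible without that enzyme.
7. Add smaller doses if the lowest still kills heavily or gives the biggest response. If nothing dies anywhere, check lamp output and shielding.

For now, list the isolate as "inconclusive; lower doses not tested". Change that to "not detected" only if it stays flat across a series that includes low doses it survives well.

The support for this comes from a few pseudomonads, and killing is the likely explanation rather than a proven one. Plotting induction beside survival will show whether it applies to your Sphingomonas.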